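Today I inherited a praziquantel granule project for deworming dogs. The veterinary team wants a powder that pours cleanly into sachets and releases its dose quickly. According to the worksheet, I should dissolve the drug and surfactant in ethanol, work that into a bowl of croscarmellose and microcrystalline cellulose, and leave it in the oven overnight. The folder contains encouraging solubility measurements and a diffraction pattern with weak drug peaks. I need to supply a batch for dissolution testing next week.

The cellulose goes into the oven wet with drug solution. That can make release either slower or faster than from a dry blend, and the encouraging solubility and weak peaks cannot tell me which. I will start by loading only the croscarmellose, drying it, and stirring in cellulose afterward. Then I will measure early dissolution against both a dry blend and the worksheet version, keeping composition and granule size matched. I am borrowing this order from ezetimibe, and labs do not all agree, so praziquantel's own curves must justify it.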